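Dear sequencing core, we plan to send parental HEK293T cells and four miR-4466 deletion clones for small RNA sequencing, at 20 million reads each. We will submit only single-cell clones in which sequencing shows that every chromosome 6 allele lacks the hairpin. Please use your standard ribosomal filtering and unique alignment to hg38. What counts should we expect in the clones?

A surviving wild-type allele is the usual concern, but your genotyping covers that. What concerns us more is identifying a short read's origin after excluding part of the genome. Anything made in the excluded part is either thrown away or credited to a match that remains.

Here, hg38 omits most ribosomal DNA, and our filter removes reads matching it. We could report zero while the RNA is still present, or assign reads that escape the filter to your deleted gene, making a good edit look bad.

This applies because miR-4466 also matches a transcribed spacer in the ribosomal repeats, so chromosome 6 may not be its sole source. We can't predict the true count. Transcription need not yield mature RNA, and evidence on these microRNAs varies between labs.

We suggest searching a telomere-to-telomere assembly for candidates, switching off the filter and retaining multimappers. We would count against one complete 45-kilobase ribosomal unit, the annotated locus and housekeeping controls. Please also compare mature miR-4466 in each clone with the parent by RT-qPCR before labelling any clone negative.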